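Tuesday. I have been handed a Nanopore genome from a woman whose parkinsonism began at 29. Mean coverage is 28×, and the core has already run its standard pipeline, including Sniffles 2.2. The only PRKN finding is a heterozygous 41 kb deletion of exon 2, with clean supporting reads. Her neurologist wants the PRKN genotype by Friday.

Those clean reads establish one deletion, but what do I know about her other allele? Sniffles could have discarded a bigger loss there. Above 50 kb it wants central depth under roughly 0.66 of the flanks, and a true 0.5 can drift over that line. For now I am writing "undetermined".

My first job is a depth plot covering the gene plus a few megabases each way, with bins wide enough to make normal regions look steady. Copies equal twice local depth over baseline, so a stretch at 14× means one and a stretch at 42× means three. I need this plot especially for large gains, which may stay uncalled despite tuning or realignment.

Next I'll rerun with `--long-del-coverage 1.5 --long-dup-coverage 1.1`, which can bring back a filtered deletion. That is permissive, so anything new needs junction reads and matching depth boundaries. A second variant will need phasing, by reads or optical mapping.

I'll report a single heterozygous deletion only if every other exon has normal dosage and the relaxed and small-variant calls add nothing credible.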